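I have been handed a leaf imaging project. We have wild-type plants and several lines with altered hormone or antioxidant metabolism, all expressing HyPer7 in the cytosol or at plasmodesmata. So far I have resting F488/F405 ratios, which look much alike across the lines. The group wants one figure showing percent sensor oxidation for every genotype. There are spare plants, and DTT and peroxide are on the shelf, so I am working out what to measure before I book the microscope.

My instinct is to give each line its own DTT minimum and peroxide maximum. But DTT can oxidise HyPer7 where redox balance is altered, as in salicylic-acid-depleted or peroxidase-overexpressing leaves, probably because reductive stress provokes peroxide production. An inflated floor would make that line look too reduced, and my similar resting ratios cannot rule this out.

First, I will infiltrate 10 mM DTT and mock in every genotype, compartment and condition, and read both at three minutes. This is the decisive check. Wherever DTT fails to lower the ratio, I reject it, however steady the reading.

Second, I need an independent floor. I will co-express ascorbate peroxidase (APX) targeted to the sensor's compartment, and verify it against a control lacking the enzyme in each background. Rmin comes from whichever single treatment reproducibly lowers the ratio most. I must not combine APX with DTT, since that can raise the ratio.

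Third, I will measure Rmax with 10 mM peroxide in tissue without added APX, which would suppress the response. A 0.1–10 mM series will check saturation in each group. I will read at about three minutes, because oxidation can fade.

Fourth, if any line has no valid floor, I will apply wild-type endpoints to all lines and label the scale wild-type-referenced. That needs matching sensor, leaf stage and imaging settings, and similar maxima. If maxima differ, I will report ratios relative to wild-type mock.

Fifth, I will calculate 100 × (R − Rmin)/(Rmax − Rmin). This is an operational index, so I cannot call it a peroxide concentration or a true oxidised fraction.

Finally, mean resting ratios must lie between the endpoints, and genotype differences must also show in the raw ratios.

Evidence for the reversal is limited to transient expression in one species at one dose. Wherever my DTT lowers the ratio as far as APX does, I can keep it.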